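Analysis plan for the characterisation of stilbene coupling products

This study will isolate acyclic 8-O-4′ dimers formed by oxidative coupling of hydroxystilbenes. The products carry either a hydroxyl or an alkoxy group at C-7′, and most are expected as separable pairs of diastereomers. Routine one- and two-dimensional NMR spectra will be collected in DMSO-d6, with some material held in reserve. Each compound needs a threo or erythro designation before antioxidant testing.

The primary criterion will be the C-7′ and C-8′ chemical shifts within each pair. The customary H-7′/H-8′ coupling rule will not be applied, because the difference between isomers essentially vanishes in DMSO-d6. Both alcohols are expected slightly above 6 Hz, which invites misreading erythro as threo. Couplings are equally unhelpful for the ethers, and ROE correlations fail for both classes. Rotational averaging is the suspected cause.

1. Compounds will be paired only with diastereomers bearing the same C-7′ substituent. Their carbon spectra will be collected under identical conditions, resolving a few tenths of a ppm.

2. HSQC and HMBC will establish which signal is C-7′ and which is C-8′, since alcohols and ethers show opposite orders.

3. The member with higher shifts at both positions, typically by 0.5–1 ppm, will be designated provisionally as threo. These DMSO-d6 values, in ppm, will serve as guides.

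| Compound | C-7′ | C-8′ |
|---|---|---|
| Erythro alcohol | 75.6–75.7 | 83.1–83.7 |
| Threo alcohol | 76.1 | 84.0–84.1 |
| Erythro isobutyl ether | 83.5–84.0 | 81.6–81.9 |
| Threo isobutyl ether | 84.4–84.6 | 82.6–82.9 |

4. At least one alcohol pair will be remeasured in acetone-d6, where threo should give about 7.0 Hz and erythro about 5.8 Hz. The coupling will be taken from H-8′ to avoid hydroxyl splitting at H-7′.

5. An assignment will count as supported when the larger acetone coupling and the higher carbon shifts belong to the same compound. Conflicting cases and lone isomers will remain tentative.

6. Published shifts will be used only when the solvent matches, since solvent effects can exceed the difference between isomers.

The report will claim relative configuration only. It will note that the reference assignments lack crystallographic confirmation, and that the acetone check is thinly supported for alcohols and untested for ethers. Applying these values to cyclized products or other neolignans will first require checking a known pair.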